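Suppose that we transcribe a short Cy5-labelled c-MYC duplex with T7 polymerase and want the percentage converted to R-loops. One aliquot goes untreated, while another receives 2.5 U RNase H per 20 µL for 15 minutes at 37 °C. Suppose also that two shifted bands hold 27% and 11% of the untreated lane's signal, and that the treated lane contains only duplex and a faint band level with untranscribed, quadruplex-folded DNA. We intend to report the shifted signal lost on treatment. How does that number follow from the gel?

Each labelled molecule contributes fluorescence wherever it migrates. With Cy5 excited directly, a band's share of the lane signal therefore measures its share of the DNA.

Let F and S be the percentages in the faster and slower R-loop bands without enzyme. The yield is

R = F + S.

Let a and b be the fractions of those bands that survive digestion. The treated lane retains aF + bS at those positions, so the signal lost is

D = (F + S) − (aF + bS).

Thus D falls short of R by exactly aF + bS.

That shortfall matters when short T7-transcribed duplexes with short-loop G-quadruplex motifs are digested mildly, as in 5 minutes at 25 °C. The faster R-loop, which carries a DNA quadruplex, then partly survives. Because a grows as the loops shorten, the error depends on sequence, and R must be read from the undigested lane.

Laboratories differ in how much resistance they find, so a and b should be checked on the gel at hand. Here the digest lasts 15 minutes at 37 °C, conditions that can clear c-MYC R-loops entirely, and the treated lane supplies the check. Nothing remains at either R-loop position. Hence a = b = 0, and D = R.

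The faint band does not enter either term. It runs with DNA that was folded without transcription, and DNA quadruplexes can remain once the RNA has gone. It belongs in the lane total, but it is not a surviving R-loop.

The ordinary procedure therefore holds. Subtract local background, integrate all DNA signal in each lane, and express the two R-loop positions as a percentage of their own lane's total. Then subtract the treated value from the untreated one:

D = (27 + 11) − 0 = 38%.

Report 38% R-loops, measured by RNase H sensitivity as planned.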